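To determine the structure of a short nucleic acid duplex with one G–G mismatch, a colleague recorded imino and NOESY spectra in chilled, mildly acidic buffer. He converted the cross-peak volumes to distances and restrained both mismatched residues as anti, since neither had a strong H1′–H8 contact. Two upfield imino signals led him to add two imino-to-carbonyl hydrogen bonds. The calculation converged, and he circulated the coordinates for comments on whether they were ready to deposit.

An NOE is a reliable ruler only when exchange has not eroded the peak. With r⁻⁶ scaling, a syn H1′–H8 contact at 2.5 Å should be about ten times stronger than an anti contact at 3.7 Å. Mismatched guanines, however, often switch between syn–anti and anti–syn, broadening that signal until both look anti. Exposed iminos can also remain visible in his buffer, and both exposed and carbonyl-bonded iminos appear upfield. Convergence cannot validate his interpretation, so I recommend the following before deposition.

1. Remove the anti restraints at the mismatch and adopt an exchanging Hoogsteen pair as the hypothesis. This is the most consequential change. Connect the anti imino to the syn O6 and the anti amino to the syn N7, leaving the syn imino unbonded.

2. Reinspect the spectra for broad aromatic and NOESY signals and extra iminos from neighboring pairs. Discard distances derived from broadened peaks. If the flanks are symmetric, the two mismatch iminos represent states, with both residues contributing to each. Otherwise, one orientation may dominate.

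3. Prepare a duplex with one mismatched guanine N1-methylated. The methyl blocks imino donation but fits in the syn position, trapping one orientation. The syn-favoring 8-bromoguanosine is an alternative.

4. Measure aromatic carbon–proton correlations. Syn is indicated by a C8 roughly 4 ppm downfield of helical anti values and confirmed by an H1′–H8 NOE nearing cytosine H5–H6. In RNA, C1′ need not shift.

5. Compare iminos before and after methylation. Only the syn imino should vanish, with little movement elsewhere. Extensive changes mean the analogue may misrepresent the original.

6. Calculate each orientation independently. For RNA, permit trans α and γ torsions and a C3′-endo sugar at the syn residue. Do not borrow the shortened C1′–C1′ distance of purine–pyrimidine Hoogsteen pairs.

Trapping evidence comes from a few short duplexes near pH 5.4, with crystallographic and other NMR support, so his own controls must decide the matter.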